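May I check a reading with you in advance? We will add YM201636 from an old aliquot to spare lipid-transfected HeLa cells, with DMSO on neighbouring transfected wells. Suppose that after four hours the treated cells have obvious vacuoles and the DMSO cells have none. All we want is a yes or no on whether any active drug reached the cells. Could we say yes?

You could. Informal experience is that YM201636 readily drops out of solution around transfection reagents, and HeLa cells react mildly to as little as 100 nM over four hours, so vacuoles can conceal a large loss. When the dose matters, you wash at least three times with complete medium beforehand and look for precipitate.

Your question, though, is only whether any active drug arrived, and losing part of it wouldn't alter that answer. If vacuoles appear with the drug and not with DMSO, record a yes.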